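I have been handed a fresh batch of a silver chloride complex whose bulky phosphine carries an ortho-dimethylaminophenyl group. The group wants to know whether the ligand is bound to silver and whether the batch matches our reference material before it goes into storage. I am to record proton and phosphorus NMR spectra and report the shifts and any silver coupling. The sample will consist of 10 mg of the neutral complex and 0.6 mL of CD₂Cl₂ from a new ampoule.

This ligand type rings a bell, because such a complex can lose its metal on protonation. Triflic acid is known to put the proton on phosphorus and push silver off in one case, even in the cold. There the answer is 1 equiv of HCl at −70 °C, which protonates nitrogen instead, with the sample held at −50 °C or below afterwards.

My tube will contain only the neutral complex and fresh solvent. Nothing is being protonated, so there is no acid to choose, and the temperature ceiling for the protonated product does not apply. Ordinary characterization will answer the question.

First, I will weigh the solid into a clean vial, dissolve it in the CD₂Cl₂ and transfer it to a dry tube. I will keep it out of strong light, as I would any silver compound.

Second, I will lock, tune and shim at room temperature, then record the proton spectrum. I will reference it to the residual solvent signal at 5.32 ppm and integrate the N-methyl protons against the aromatic region, looking for leftover solvent and other impurities as I go.

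Third, I will record the proton-decoupled ³¹P spectrum. Both natural silver isotopes have spin one-half and are about equally abundant, so bound phosphorus should give two nested doublets, or one broad doublet if they overlap. If they are resolved, the ¹⁰⁹Ag coupling should be about 1.15 times the ¹⁰⁷Ag coupling, which gives me a handy check on the assignment.

Fourth, I will overlay both spectra on those of the reference batch under the same conditions and look for extra phosphorus signals, such as phosphine oxide.

Last, I will write down the shifts, couplings, solvent and temperature. I am booking a normal room-temperature slot, and if the spectra match, the batch goes into storage.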